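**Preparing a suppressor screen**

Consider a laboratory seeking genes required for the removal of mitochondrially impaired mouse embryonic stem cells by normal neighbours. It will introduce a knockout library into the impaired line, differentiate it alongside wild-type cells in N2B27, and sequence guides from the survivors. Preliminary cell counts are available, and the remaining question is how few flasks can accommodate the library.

Packing flasks preserves coverage but can remove the selection. Impaired cells die when external proline shuts down their ATF4 survival programme. Crowding protects them, probably through proline exhaustion, leaving true suppressors little advantage.

Establish density before counting flasks, particularly as this behaviour has not been consistent between laboratories. Test 10,000, 20,000 and 40,000 total cells/cm², renewing medium containing roughly 0.2 mM proline daily. On days three and four, score elimination as one minus the ratio of the impaired line's fold expansion in coculture to that in equally dense monoculture. Adopt the most selective density that leaves monocultures healthy, and obtain coverage by adding flasks.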